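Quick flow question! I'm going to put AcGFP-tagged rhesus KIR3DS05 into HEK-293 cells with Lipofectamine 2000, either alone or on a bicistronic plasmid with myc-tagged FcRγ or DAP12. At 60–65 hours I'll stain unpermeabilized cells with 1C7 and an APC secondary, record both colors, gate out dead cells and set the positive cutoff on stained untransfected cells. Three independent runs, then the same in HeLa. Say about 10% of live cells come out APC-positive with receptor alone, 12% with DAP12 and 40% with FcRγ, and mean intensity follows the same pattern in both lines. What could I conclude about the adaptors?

I'm thinking first about what this kind of assay was built on: receptors with a charged transmembrane residue that reach the surface poorly without a partner, expressed in cells lacking that partner. Those conditions fit here. Macaque activating KIRs carry a transmembrane arginine, and neither HEK-293 nor HeLa should supply appreciable FcRγ or DAP12. Staining intact, live cells with 1C7 then reports surface receptor, and some escape without an adaptor is unsurprising under overexpression.

My main question is whether percentages of all live cells could simply reflect plasmid delivery. The FcRγ construct would need to transfect or express roughly three to four times better than the others, repeatedly and in both lines. That seems unlikely, particularly against the similarly sized bicistronic DAP12 plasmid. Since AcGFP is already recorded, I can settle it by comparing APC at matched GFP intensity.

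I also wonder whether DAP12 looks inactive because it is poorly made. It would have to fail in a design that works for FcRγ, which is possible but not my first expectation. An intracellular myc stain or blot would confirm its presence. The human precedent doesn't make me suspicious, because human DAP12-paired KIRs use a transmembrane lysine, whereas arginine is typical of FcRγ partners.

I would conclude that FcRγ promotes surface expression of KIR3DS05, giving about four times as many positive cells, while DAP12 has little or no effect under these conditions. I would show the GFP-matched comparison alongside and would not read 12% versus 10% as meaningful help. This makes FcRγ the likely adaptor, with physical association and signaling left for co-immunoprecipitation and functional assays to establish.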